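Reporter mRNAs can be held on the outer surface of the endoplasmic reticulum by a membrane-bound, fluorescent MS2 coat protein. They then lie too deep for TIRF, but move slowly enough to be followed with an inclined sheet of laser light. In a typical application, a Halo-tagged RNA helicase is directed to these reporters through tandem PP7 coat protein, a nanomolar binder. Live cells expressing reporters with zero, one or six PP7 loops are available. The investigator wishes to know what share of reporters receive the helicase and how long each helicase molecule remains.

Tight binding in vitro does not guarantee long residence in a cell. Tandem PP7 coat protein typically leaves a single loop after 3 to 4 s, and the loop is then filled again. A time lapse with frames 10 to 15 s apart therefore misses most visits. Gap closing inflates dwell by merging successive molecules, while a requirement for unbroken colocalisation discards functional reporters. The two questions need separate measurements.

1. Record recruitment. Label with about 100 nM bright far-red Halo ligand. Every 2 s for 5 min, expose the protein for 500 ms to blur free molecules and the RNA for 300 ms.

2. Score an mRNA as positive if it has at least one colocalisation lasting 8 s or more. Report the positive fraction in cells with more than 15 mRNAs. Expect almost none without loops, around half with one and most with several. These values do not describe time occupied.

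3. Record kinetics on the one-loop reporter alone, because steady signal on six loops can consist of overlapping visits. Use about 1 nM ligand and 100 ms exposures. Run a pilot, then keep the frame interval at or below a tenth of the mean dwell τ, initially about 0.3 s.

4. Divide traces into on and off states with minimal gap bridging. Fit the on-time distribution, accounting for the detection limit and truncated tracks. Omit the 8 s rule, since a threshold T retains only exp(−T/τ) of visits, here about a tenth. Off times vary with free protein and labelling and do not directly give affinity.

5. Repeat at several laser powers and with a loop of roughly tenfold weaker affinity. If dwell is nearly independent of power, falls with the mutant, and ends while the RNA is still visible and in focus, interpret signal loss as dissociation.

The expected dwell derives from one construct in one cell line, and a small photophysical contribution remains possible. It should be remeasured for each fusion and anchoring site.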